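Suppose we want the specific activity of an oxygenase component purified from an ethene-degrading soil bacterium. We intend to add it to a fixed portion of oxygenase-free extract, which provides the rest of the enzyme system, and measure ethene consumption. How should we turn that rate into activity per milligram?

The measured rate v is background, v₀, plus turnover requiring both oxygenase and partners. Added mass m raises only the oxygenase, so (v − v₀)/m gives specific activity only while v − v₀ is proportional to m. With iron-deficient isoprene oxygenase, excess actually lowers v, through tying up partners, I think. The ethene enzyme might do likewise, and one dose cannot reveal that. We therefore assay 0, 0.025, 0.1 and 0.25 mg per mg of extract protein, extend upward if rates keep rising, and calculate from the proportional stretch.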